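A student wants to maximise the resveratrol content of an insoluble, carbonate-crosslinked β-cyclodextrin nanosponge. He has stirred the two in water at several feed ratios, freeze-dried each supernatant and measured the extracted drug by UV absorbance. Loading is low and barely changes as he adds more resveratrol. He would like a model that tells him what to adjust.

The usual aqueous procedure maximises binding strength but leaves the carrier short of dissolved drug. In a simple model, uptake per unit carrier below saturation is q ≈ KC, where K describes affinity and C is the dissolved concentration. Once water is saturated, extra powder cannot increase C.

Changing solvent gives q(ethanol)/q(water) ≈ [K(ethanol)/K(water)] × [C(ethanol)/C(water)]. The first factor is below one, but the second can approach a thousand. Ethanol therefore wins whenever concentration rises more than affinity falls. Uptake also resides in particles, so discarding sediment discards product. Changing both solvent and recovery can improve loading around tenfold.

The procedure follows from this. Verify that the polymer tolerates absolute ethanol, then stir it at 5 mg/mL in fully dissolved 10 mg/mL resveratrol for 48 hours in the dark at room temperature. Filter, dry the solid for about three days at 25 °C, extract and calculate 100 × drug mass / carrier mass. Check for surface crystals, which extraction also counts.

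This mechanism is plausible but unproven, so let identically recovered water and 50% ethanol controls decide.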